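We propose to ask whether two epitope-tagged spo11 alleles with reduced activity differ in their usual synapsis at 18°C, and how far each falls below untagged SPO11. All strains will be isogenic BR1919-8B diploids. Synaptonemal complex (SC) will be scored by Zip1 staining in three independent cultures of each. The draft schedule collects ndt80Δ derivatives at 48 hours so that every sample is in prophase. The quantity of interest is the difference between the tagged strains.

The draft schedule will be replaced, because it can distort that very difference. Exactly this arrest lets some severe hypomorphs, normally capable of only rare partial synapsis, show SC in nearly every prophase nucleus. Since hands-on experience is that certain alleles respond weakly or not at all, the gap between our strains could shrink, widen or conceivably reverse. The untagged control synapses fully either way and would reveal nothing.

The analysis will therefore use NDT80 cultures, sporulated together at 18°C and spread at 30 hours, close to maximal SC. Red1 staining will provide approximate stage matching. Whether this orders alleles more accurately than arrest remains untested, but it observes them without a prolonged prophase.

In each culture, at least 100 Red1-positive nuclei will be assigned to no SC (zero or one Zip1 line), partial SC (two or more lines) or full SC (lines throughout). We will calculate the three proportions for each culture and report the differences between strains, with the variation among cultures. Any arrested samples will appear separately as a test of synapsis given extra time, and our conclusion about the tags will rest on the NDT80 cultures.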